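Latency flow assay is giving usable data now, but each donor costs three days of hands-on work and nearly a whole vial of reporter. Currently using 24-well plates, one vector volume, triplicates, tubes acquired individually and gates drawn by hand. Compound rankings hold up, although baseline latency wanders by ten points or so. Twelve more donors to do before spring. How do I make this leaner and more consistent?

I'd move to 96-well plates, transduce each donor in bulk, and use a plate loader with a fixed gating template. Your drifting baseline may partly reflect the fixed vector volume, since donors differ in permissiveness and multiple integrations can make cells look less latent.

1. Titrate each donor. Test three or four vector doses on a small aliquot and choose one giving about 10 to 15% reporter-positive cells, so donors are compared at matched infection. Reserve one lot for the study and freeze single-use aliquots.

2. Transduce once, then split. If compounds go on after transduction, this removes infection differences between wells. Keep the intervals from activation to transduction to readout fixed.

3. Scale down. Start with 100,000 cells in 200 µL per round-bottom well, filling the edge wells with PBS. Aim for 2,000 reporter-positive events, which gives a counting error of about one percentage point. If you can't reach that, pool wells or use 48-well plates.

4. Run compounds in duplicate. Donors are your biological replicates, so third wells add little. Keep four vehicle wells, a maximal stimulation control and untransduced cells on each plate.

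5. Batch the work. Run three or four cryopreserved donors together, using premade compound plates and a multichannel pipette. Stain for viability and fix in the plate. If you have no loader, borrowing one is worthwhile.

6. Standardize the readout. Set gains to bead targets, and adjust template gates only against each donor's untransduced control. Include a frozen aliquot of one transduced reference batch in every run. If it stays steady while donors vary, staining and acquisition are unlikely to be responsible.

Before switching, run one previous donor in both formats and confirm that rankings and effect sizes agree. Some baseline spread will remain because it's biological, so compare compounds with each donor's own vehicle wells. The dose effect isn't seen in every system, so start today by regating your old files with one template and plotting latency against transduction, which may show where those ten points come from.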